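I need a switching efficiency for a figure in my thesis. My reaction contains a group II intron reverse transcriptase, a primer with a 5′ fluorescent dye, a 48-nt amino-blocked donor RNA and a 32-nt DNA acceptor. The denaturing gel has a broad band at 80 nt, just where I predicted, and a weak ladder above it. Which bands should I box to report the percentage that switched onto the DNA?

Box all the longer regions, but sequence them before crediting any to the DNA. Blocking the donor does not stop the enzyme from jumping to its end or interior, and an internal landing can give 80 nt with no acceptor in it. Unannealed primer may add further products by starting at template ends.

Record each region's intensity I, excise it, and prepare it for sequencing by a route that needs no acceptor sequence. Out of all reads in that region, find the share c that start with a correctly primed, full donor copy, and the share a that have such a copy followed by acceptor. Measure U from the 48-nt band and its slightly extended companion. Your estimate is 100 × Σ(I × a) / [U + Σ(I × c)].

Also run primer with acceptor alone, and a reaction lacking acceptor, looking near 80 and 96 nt in the latter. That provides a rough check on a weighting that is unvalidated and sensitive to amplification bias. If you cannot sequence, label the longer-product fraction in your figure as an upper bound.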